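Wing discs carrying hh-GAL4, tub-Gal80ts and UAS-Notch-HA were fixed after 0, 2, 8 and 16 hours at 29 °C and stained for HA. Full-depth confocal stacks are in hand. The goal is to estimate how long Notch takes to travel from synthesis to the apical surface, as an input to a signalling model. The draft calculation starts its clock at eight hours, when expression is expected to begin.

Starting at eight hours would miss the first protein made. Warming inactivates Gal80ts, and cells probably escape repression at different times, although this is untested. The earliest responders would then stand alone, and indeed two hours can give detectable HA in single, well-separated posterior cells. Their Notch is young, so it still occupies perinuclear endoplasmic reticulum puncta. Find these cells in the two-hour stacks and confirm the location with Calnexin. Then return fresh larvae to 18 °C after two warm hours, fix hourly, and time apical arrival from that return. The estimate is rough and applies at 18 °C.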